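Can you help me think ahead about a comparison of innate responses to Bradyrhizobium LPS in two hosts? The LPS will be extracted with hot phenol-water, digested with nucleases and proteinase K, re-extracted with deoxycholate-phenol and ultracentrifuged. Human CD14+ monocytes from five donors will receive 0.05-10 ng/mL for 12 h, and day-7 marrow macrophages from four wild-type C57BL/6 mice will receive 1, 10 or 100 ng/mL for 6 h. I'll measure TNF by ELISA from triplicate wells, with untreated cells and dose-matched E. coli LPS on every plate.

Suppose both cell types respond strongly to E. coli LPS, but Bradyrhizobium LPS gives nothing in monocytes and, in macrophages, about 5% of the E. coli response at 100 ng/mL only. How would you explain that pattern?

I start from the fact that these methods were built around enteric LPS, which partitions into water and carries a hexa-acylated, bisphosphorylated lipid A that fits MD-2/TLR4 well. Bradyrhizobium lipid A lacks those phosphates and carries very long acyl chains, sometimes with an attached hopanoid, so I would expect poor activation.

Could that hydrophobicity leave the LPS in the phenol? It could cut the yield, but if doses are based on recovered, verified LPS, it would not explain a potency gap of probably a hundredfold or more. A silver-stained gel would confirm that the material is there.

Could lipopeptides be acting through TLR2? Proteinase K followed by deoxycholate-phenol is designed to remove them, and silence at 10 ng/mL argues against substantial contamination. A trace could contribute to the small top-dose signal, but that would make the LPS weaker still.

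Then I notice that both hosts are negative at 10 ng/mL, and only the mouse cells received 100.

I would explain the pattern as an intrinsically very weak TLR4 agonist that just reaches detection at the highest dose. It does not show a species difference. I would test monocytes at 100 and 1,000 ng/mL with matched timing, and use TLR4 inhibition before assigning the residual response to that receptor.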